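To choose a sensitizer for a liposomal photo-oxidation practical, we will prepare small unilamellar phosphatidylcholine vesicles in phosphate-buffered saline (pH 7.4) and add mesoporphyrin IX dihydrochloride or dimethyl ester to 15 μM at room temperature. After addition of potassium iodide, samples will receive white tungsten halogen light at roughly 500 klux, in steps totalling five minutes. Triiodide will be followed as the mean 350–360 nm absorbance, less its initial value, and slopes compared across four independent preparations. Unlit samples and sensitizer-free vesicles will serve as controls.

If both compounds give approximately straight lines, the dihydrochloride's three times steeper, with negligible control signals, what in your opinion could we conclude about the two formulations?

If this comparison misled despite clean controls, the likeliest cause would be the addition of porphyrin to preformed vesicles. The dihydrochloride becomes a partly ionized amphiphile at pH 7.4 and enters membranes fairly readily, whereas the much less soluble ester can aggregate before reaching them. Aggregates make little singlet oxygen, and neither control would reveal them. Having only a third of the ester active would explain the whole difference, which is plausible here. That would undermine a claim about intrinsic photochemistry, but it would still be a real shortcoming of this formulation.

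Location also matters. Iodide stays mainly in the water, so singlet oxygen formed deeper in the bilayer may be detected less efficiently. Much of it escapes such a thin membrane, however, so depth alone is a less convincing explanation for a threefold gap.

Finally, porphyrins absorb at 350–360 nm, and bleaching requires both light and sensitizer, so it also escapes the controls. It would matter if triiodide signals were only a few hundredths of an absorbance unit. With ample iodide and such intense light, they should be considerably larger, and an illuminated sample without iodide would show the approximate size of any drift.

The supported conclusion is that, as prepared, the dihydrochloride formulation produces net triiodide about three times faster and is the better choice for this practical. This does not establish a threefold higher singlet oxygen quantum yield or greater lipid damage. Comparing Soret bands and fluorescence with those of solvent-dissolved monomers would show whether ester aggregation contributes.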